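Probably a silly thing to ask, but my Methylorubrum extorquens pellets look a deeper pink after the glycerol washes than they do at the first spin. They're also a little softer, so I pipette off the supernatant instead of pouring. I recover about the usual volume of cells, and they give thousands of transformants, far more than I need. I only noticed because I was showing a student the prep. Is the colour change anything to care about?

No, the colour change is nothing to worry about. With your usual cell recovery and thousands of transformants, the prep is working well.

The pink comes from carotenoids in the cell membranes, and you are most likely just seeing the same pigment more clearly. Glycerol brings the refractive index of the liquid closer to that of the cells, so the pellet scatters less light and looks deeper in colour. Washing away any pale medium precipitate can add to the effect.

The softness is normal too. Cells repel each other more once the salts are gone, and they settle more slowly through cold glycerol, so pipetting off the supernatant is the right approach. If you ever start losing cells, spin for another five minutes and use a gentler brake.

For the student, it's worth adding a line to the protocol saying that the pellet gets pinker and looser with each wash, so they don't pour it away.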